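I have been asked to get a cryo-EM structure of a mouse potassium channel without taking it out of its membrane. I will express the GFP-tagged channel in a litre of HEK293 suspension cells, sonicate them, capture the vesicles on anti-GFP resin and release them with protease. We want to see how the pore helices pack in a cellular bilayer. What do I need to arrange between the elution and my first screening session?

I should book a size exclusion column. With avian TRPM8 vesicles, affinity capture alone gives poor signal-to-noise, and this extra step greatly improves contrast and distribution. Its benefit for other proteins is unsettled, so I will make my first preparation a test.

Keeping everything cold, I will concentrate the eluate to 0.5 ml in a 100 kDa filter, spin at 10,000g for 2 minutes and divide the supernatant equally. Half goes over a Superose 6 Increase 10/300 in elution buffer. I want the void peak, typically at 8.5–9 ml, even though I would discard it in a detergent preparation. I will concentrate that pool and the untreated half to the same grid-ready volume and immediately freeze at least two grids of each, identically.

Comparing contrast, distribution and two-dimensional classes at matched defocus will tell me whether the column helps, though not why. If both halves are poor, I will work on expression, vesicle size, concentration and ice thickness. If the untreated sample is consistently good, I will keep only the spin and final concentration. Otherwise, the column stays.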